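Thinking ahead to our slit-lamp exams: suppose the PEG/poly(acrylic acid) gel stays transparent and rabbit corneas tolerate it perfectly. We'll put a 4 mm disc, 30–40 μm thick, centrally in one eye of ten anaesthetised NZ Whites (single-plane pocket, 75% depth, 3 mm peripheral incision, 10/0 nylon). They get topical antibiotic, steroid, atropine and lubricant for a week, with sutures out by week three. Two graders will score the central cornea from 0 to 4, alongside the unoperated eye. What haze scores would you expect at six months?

A slit lamp shows backscattered light, so I need to consider what could scatter it around a clear, tolerated gel. The candidates are activated keratocytes, disordered collagen, oedema and the interfaces themselves.

What would I see with the same surgery and no implant? Cutting and suturing can leave a permanent scar, which might be blamed on the material. But lasting fibrosis develops mainly where the epithelial basement membrane is breached, letting TGF-beta sustain stromal myofibroblasts. Here that happens at the peripheral incision, several millimetres from the centre of a cornea roughly 14 mm across. Centrally there is only a deep lamellar plane beneath intact epithelium, with roughly 90 to 100 μm of tissue left behind it. Barring accidental damage to Descemet's membrane, I would expect early oedema and faint interface haze to fade over weeks to a few months. The sutures will also have been out for over five months.

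Could the disc itself be mistaken for haze? Its edge may give a fine reflection, but a thin, hydrated gel lying flat against stroma should scatter little, and an outline looks different from diffuse clouding.

Given your assumptions, I expect central scores of 0 in most eyes at six months, with perhaps an occasional trace score of 0.5 to 1, essentially matching the unoperated eyes. A small scar may persist at the incision and suture sites, but it lies outside the area being graded.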